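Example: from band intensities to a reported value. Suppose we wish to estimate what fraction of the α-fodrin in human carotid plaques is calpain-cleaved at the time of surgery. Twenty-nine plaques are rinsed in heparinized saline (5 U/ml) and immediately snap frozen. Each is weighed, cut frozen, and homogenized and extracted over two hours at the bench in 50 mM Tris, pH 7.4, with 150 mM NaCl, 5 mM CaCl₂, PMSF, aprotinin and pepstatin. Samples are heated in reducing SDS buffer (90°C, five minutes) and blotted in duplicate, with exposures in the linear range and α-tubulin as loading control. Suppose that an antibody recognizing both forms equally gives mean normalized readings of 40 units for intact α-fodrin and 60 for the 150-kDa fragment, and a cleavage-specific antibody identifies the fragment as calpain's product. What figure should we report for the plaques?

The arithmetic gives 60/(40 + 60), or 60% cleaved. Since the antibody recognizes both forms equally and the exposures are linear, this fairly describes what was loaded on the gel. To apply it to the plaques at surgery, we need cleavage to have stopped when they were frozen.

Could the fragment have formed during extraction? That would require calpain to be present, supplied with calcium and left uninhibited, and all three conditions hold. Plaque smooth muscle cells and macrophages contain calpains, which survive freezing. The buffer's 5 mM calcium exceeds both the micromolar requirement of calpain-1 and the roughly millimolar requirement of calpain-2. Calpains are cysteine proteases, whereas PMSF and aprotinin mainly target serine proteases and pepstatin targets aspartic proteases. The tissue's own inhibitor, calpastatin, cannot be relied on to hold them in check.

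Fodrin is an excellent calpain substrate and can be cut within minutes under such conditions, so two hours at the bench could generate much or nearly all of the fragment. Heating in SDS stops the reaction too late. The cleavage-specific antibody identifies the enzyme but cannot tell us when it acted, and neither duplicate blots nor tubulin normalization corrects an error that raises the fraction in every sample.

We need to extract fresh portions of frozen plaque quickly on ice, omitting calcium and adding about 5–10 mM EGTA plus a calpain inhibitor such as calpeptin or E-64. Alternatively, we can put pulverized frozen tissue straight into hot SDS buffer. Processing part of each plaque by the old method would show how much cleavage it added.

We should report no figure for the plaques at surgery from these data. The 60% describes the extracts and is at best an upper limit on a true value that may be far lower.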